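A pharmacologist would assume that an analogue unable to bind its target is harmless. I read that CLR03, the control for the compound CLR01, breaks this rule for unknown reasons. At higher doses it sickens serum-free fibroblasts, depressing the control signal and disguising true inhibition.

Then there are leaf guard cells, whose usual buffer holds enough calcium to provoke nuclear calcium fluctuations before any hormone arrives. Hormone responses get lost among them. In each case, the condition meant to do nothing imitates the treatment.

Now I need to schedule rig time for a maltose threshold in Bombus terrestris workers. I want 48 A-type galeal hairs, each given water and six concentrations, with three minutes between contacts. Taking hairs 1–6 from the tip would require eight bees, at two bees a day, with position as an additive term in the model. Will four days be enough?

My arithmetic assumes that every replicate has an idle baseline. Where the baseline mimics the effect, replication just makes an underestimate more precise. Water is my guard-cell buffer: hairs 4–6 fire more to it than hairs 1–3, and I can't sort those spikes from the main sugar neuron's. Solutes also suppress that firing, so neither a fixed position offset nor a subtracted blank removes it. Half my recordings could be pulling the threshold upward.

I can't lower the dose of water or leave it out, so the sampling has to change. I'll record hairs 1, 2 and 3 in every bee, which means sixteen bees for 48 hairs. I'll book eight days, plus a pilot applying water to all six positions and a lactose series to check the remaining background. The threshold model will contain only hairs 1–3, nested within bee.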